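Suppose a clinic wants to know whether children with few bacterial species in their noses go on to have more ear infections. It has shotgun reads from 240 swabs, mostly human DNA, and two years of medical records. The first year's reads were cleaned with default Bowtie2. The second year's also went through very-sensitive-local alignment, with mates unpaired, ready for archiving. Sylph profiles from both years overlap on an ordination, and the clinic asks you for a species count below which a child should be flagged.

Your cutoff could end up flagging the second year's children. That extra pass can remove about two-thirds of detected species, even from cleaned reads, and ordinations barely move because mostly rare species vanish. So go back to the input reads, filter every swab both ways, and profile them identically. For each, calculate the loss as 1 − (sensitive count / default count). Then fit your infection model separately under each filter and see whether the association survives. Neither count is established as correct, so any cutoff you offer must name its filter.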